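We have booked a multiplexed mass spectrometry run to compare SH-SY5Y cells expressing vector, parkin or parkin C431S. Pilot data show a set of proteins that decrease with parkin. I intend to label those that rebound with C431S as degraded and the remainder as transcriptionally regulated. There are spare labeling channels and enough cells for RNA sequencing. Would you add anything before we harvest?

Your degraded category could fill with transcriptional targets, because C431S can relieve repression too.

Use the spare channels for active parkin bearing an N-terminal nuclear export signal, with nuclear depletion confirmed and abundance matched to wild type. Sequence RNA from every condition. Proteins that stay down with this fusion while their transcripts sit at control levels are degradation candidates. Those recovering at both levels are repression candidates. Nuclear substrates can escape this classification, and it is unproven at proteome scale, so verify selected hits by turnover and promoter assays.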